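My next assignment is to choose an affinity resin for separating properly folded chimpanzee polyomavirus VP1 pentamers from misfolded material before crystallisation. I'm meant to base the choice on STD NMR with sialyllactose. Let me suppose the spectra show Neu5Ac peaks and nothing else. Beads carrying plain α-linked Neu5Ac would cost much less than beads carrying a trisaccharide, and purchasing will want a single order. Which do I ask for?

Buying the cheap beads would assume that sugars I can't see do nothing. For the New Jersey polyomavirus protein that is false: its STD-silent galactose covers close to a third of the interface, and 2 mM Neu5Ac methyl glycoside produces no detectable binding. The chimpanzee protein conserves that site, so it likely has the same need.

I can check before spending anything. With 27 µM pentamer preparation and 2 s of saturation, I'll measure 2 mM 2-O-methyl-α-Neu5Ac in one sample and a mixture of 3′- and 6′-sialyllactose, 1 mM each, in another. The equatorial H3 shift of Neu5Ac will identify the responding isomer. An empty glycoside spectrum needs 3′-sialyllactose added afterwards to verify activity, and an absent isomer needs a solo run to eliminate competition.

A blank would mean only that I can't detect binding at that concentration. Densely coated beads might behave differently, but I won't hang a purification on that. Unless the glycoside binds by itself, I'm ordering 3′-sialyllactose resin.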